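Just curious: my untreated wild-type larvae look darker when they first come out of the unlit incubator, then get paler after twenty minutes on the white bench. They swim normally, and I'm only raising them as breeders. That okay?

Yes, that's fine. You're seeing normal background adaptation, a form of camouflage. The melanin in their pigment cells spreads out in the dark and gathers into small spots over a bright surface, so they look paler within about the time you describe. It's harmless and reversible, and you can keep raising them as usual.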